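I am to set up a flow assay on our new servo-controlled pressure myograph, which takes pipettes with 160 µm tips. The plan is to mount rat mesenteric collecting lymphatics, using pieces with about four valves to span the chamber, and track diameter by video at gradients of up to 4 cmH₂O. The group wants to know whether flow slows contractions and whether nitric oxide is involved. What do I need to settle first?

With tips near 100 µm and these gradients, duodenal-region lymphatics from young Sprague–Dawley rats rarely slow during flow if they contain three or four valves, whereas most two-valve segments do. That comparison is not like-for-like, and too little shear is only the likely cause. Our pipettes are wider, so I need to check before trusting either long pieces or a flat trace.

I will mount a few of each length on resistance-matched pipettes, with Krebs containing 0.5% albumin inside. After 45–60 minutes at 3 cmH₂O and 37°C, I will apply inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Any vessel that ignores flow gets 1–10 µM acetylcholine to test its endothelium.

Luminal L-arginine at 1 mM could help long pieces respond, but it competes with L-NAME and would muddy the nitric oxide question. Unless the long pieces slow reliably unaided, I will move the holders closer and test unsupplemented two-valve segments before and after 20–30 minutes in 100 µM L-NAME.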